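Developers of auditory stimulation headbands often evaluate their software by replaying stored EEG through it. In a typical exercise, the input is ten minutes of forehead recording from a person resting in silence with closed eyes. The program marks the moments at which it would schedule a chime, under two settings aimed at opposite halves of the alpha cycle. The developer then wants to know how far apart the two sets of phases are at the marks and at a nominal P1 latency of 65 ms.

Replay data arise when markers are laid over a finished recording, so the markers cannot have affected the brain. That determines which phase estimator is appropriate.

In live stimulation, each sound adds an evoked response, which a zero-phase filter spreads to earlier times. This is the probable reason that accurately targeted conditions can be opposite at onset yet seem nearly in phase by P1. Such recordings need a causal estimate. The present recording was made in silence and contains no response to a chime, so conventional zero-phase analysis is suitable. It also avoids grading the program with its own algorithm.

Find the alpha peak f, and filter the whole record in both directions with a passband of 0.75f to 1.25f. Obtain the analytic signal by the Hilbert transform, and discard marks near the ends of the file. Extract angles at 0 and 65 ms, compute the circular mean for each setting, and report the wrapped difference. Accurate software should give roughly 180° at both times, usually with more scatter at the later one because alpha naturally wanders.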